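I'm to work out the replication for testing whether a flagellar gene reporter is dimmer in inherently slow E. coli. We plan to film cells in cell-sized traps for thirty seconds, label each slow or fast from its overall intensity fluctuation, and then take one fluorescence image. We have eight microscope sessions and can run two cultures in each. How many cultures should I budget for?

Photodamage from excitation is the usual objection, but fluorescence comes after filming and can't affect the motion scores.

My calculation, though, would rest on group labels taken from a short glimpse. If individuals drift between states, such groups are mixtures, and replication never unmixes them. Trapped swimmers have prolonged slow episodes, so my slow group would contain capable cells. I'd overestimate the supply of truly slow ones and could dilute a real reporter difference.

The budget must rest on cells that stay slow. I'll spend the first session recording for several minutes per field, computing intensity standard deviation in sliding five-second windows relative to an empty trap. Given two modes, I'll threshold between them and provisionally count cells that are low in over 90% of windows, keeping switchers separate. Truncating the videos should show whether that count has stabilised. Its yield per culture, together with variation in the reporter between cultures, will set the number of replicates.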